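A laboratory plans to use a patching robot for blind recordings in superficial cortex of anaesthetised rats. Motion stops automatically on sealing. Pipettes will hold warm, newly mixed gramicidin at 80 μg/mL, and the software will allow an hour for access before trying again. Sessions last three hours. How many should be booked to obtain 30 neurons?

One might fear that the robot will push through the cell, but it halts at the seal.

The booking depends more on the timeout, which fixes the price of every failure. In any repeated procedure, a timeout far beyond the normal time to success lowers throughput while rescuing little.

In mouse cortex, this mixture yields usable access within about 10 minutes, and patches then above 100 MΩ reportedly never recover. The explanation is unknown and the evidence limited, so for rats this is only a suspicion. If it holds, the robot would idle for 50 minutes per failure, and the laboratory would book too many animals.

A short pilot should precede the booking. Have the software log series resistance every 30 seconds after sealing, and let a few slow patches run for the hour. Unless these become usable, program it to reject anything above 100 MΩ at 10 minutes. Then divide 30 by the yield per session under that setting.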